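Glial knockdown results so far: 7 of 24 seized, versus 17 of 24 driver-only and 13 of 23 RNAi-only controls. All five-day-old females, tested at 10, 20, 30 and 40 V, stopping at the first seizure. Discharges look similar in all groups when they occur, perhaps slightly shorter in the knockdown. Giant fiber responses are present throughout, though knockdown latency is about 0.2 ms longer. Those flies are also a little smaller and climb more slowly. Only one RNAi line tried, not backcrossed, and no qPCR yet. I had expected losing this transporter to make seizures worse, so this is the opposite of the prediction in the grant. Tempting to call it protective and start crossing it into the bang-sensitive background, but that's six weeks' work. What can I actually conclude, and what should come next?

Fewer knockdown flies seized by 40 V on this schedule (29% versus 71% and 57%), but you can't call that protection yet. Fisher's test gives roughly p = 0.009 against driver-only but 0.08 against RNAi-only. Smaller, slower flies with longer latencies suggest impaired development or reduced excitability, and background or off-target effects remain possible. Early subthreshold trains may also suppress later seizures more in one genotype, so nonseizers needn't have high thresholds.

I'd hold the six-week cross and proceed in this order:

1. Repeat blind with about 50 flies per group, randomly split between your ladder and one starting above the typical threshold, say 30 then 40 V. Resistance on both supports lower susceptibility, while resistance only with the low start suggests an effect of earlier trains.
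2. Check knockdown by head qPCR, test a nonoverlapping RNAi and start backcrossing.
3. Restrict knockdown to adults using tub-GAL80ts, shifting all groups from 18 to 29°C for about a week.

Cross if resistance holds on both schedules with both RNAi lines in adults with normal climbing and latency.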